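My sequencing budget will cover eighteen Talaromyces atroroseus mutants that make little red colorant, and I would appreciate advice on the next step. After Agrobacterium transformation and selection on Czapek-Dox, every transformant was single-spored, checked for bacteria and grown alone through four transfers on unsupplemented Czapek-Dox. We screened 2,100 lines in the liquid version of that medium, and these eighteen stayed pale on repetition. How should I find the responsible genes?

Go ahead and map the insertions in all eighteen. Hidden auxotrophs are a concern when colonies move directly from selection plates to rich medium, because bacteria and untransformed hyphae may have fed them during selection, and a screen that depends on growth then concentrates them. Your lines grew pure and alone through four transfers on the same unsupplemented recipe used for screening. They have already shown that they can supply their own nutrients, so a supplementation panel is unnecessary.

Sequence the mutants together with the parent, and locate the junctions between T-DNA and genome. Check each line for extra insertions, deletions and rearrangements, since any of these could cause the phenotype. Give priority to genes hit independently more than once and to lines with one clean insertion.

Express colorant per unit dry weight in your follow-up cultures, as you would for any yield comparison. Then restore an intact copy of each candidate gene, or delete it afresh in the parent, and assign the gene only if the color changes as predicted.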